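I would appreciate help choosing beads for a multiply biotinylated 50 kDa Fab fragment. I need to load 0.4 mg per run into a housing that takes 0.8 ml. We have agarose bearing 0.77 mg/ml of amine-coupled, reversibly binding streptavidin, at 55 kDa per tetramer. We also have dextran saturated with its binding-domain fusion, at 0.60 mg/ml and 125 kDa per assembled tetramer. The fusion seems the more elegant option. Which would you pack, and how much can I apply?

Pack the amine-coupled agarose, which should hold about twice as much Fab. Orientation helps each fusion molecule bind, but your dextran carries too few molecules for that to compensate.

1. Identify the constraint. Yours is bed volume, so rank by ligand density multiplied by targets bound per ligand. The fusion would be attractive if preparation time were scarce, since it can be immobilized directly from crude extract.

2. Convert to molar density using each whole assembled mass. The agarose carries 0.77 × 1,000 ÷ 55, or 14 nmol/ml. The dextran carries 0.60 × 1,000 ÷ 125, or 4.8 nmol/ml. This nearly threefold gap matters most, and the milligram figures hide it.

3. Estimate capacity as density × usable sites × efficiency × target kDa ÷ 1,000. Assume two usable sites, since a bound protein probably obstructs the neighbouring pocket. Efficiencies of 0.5 for amine coupling and 0.75 for the fusion give 0.70 and 0.36 mg/ml respectively.

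4. Allow for partial saturation. If you ran the dextran half saturated so that detached ligand could rebind, its capacity would fall to about 0.18 mg/ml.

5. Multiply by 0.8 ml and load to 80%. That permits about 0.45 mg on agarose and 0.23 mg on saturated dextran. Only the agarose accommodates your 0.4 mg.

6. Overload one column, for instance with 1 mg, and allow 30 minutes of contact. Subtract the protein in the flow-through and washes from the input. Measure the eluate too, because binding does not guarantee recovery.

Do not skip that check, because the efficiencies have a narrow basis and may differ for your Fab or with shorter contact. Confirm the degree of labelling as well, since the fusion resin may hold singly biotinylated molecules too weakly. Sparser coupling or another support could reverse the ranking, so recalculate whenever the beads change.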